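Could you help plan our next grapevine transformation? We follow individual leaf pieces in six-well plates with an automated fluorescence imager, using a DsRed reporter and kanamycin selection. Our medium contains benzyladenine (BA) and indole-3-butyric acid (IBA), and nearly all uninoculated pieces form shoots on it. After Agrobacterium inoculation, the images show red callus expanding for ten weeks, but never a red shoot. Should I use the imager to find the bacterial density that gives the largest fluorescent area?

Use it to compare shoot media. Lasting red callus shows that DNA delivery works, but infected cells under selection may need different hormones from untreated leaves. Adding IBA may achieve nothing, because auxins are not interchangeable.

Test indole-3-acetic acid (IAA) alongside IBA, each at 0.1–0.5 mg/L in steps of 0.1, crossed with BA at 1.5, 2.0, 2.5 and 3.0 mg/L. Wider steps could miss the response. If imager space is tight, try 2.5 mg/L BA with 0.4 mg/L IAA, neighboring doses and your present medium. That optimum rests on thin evidence from one cultivar, so let the neighbors check it.

Allow 150 inoculated pieces per treatment to detect a 2% rate, across several batches and at least four plates. Keep each on its assigned hormones from preculture through shoot formation. After co-cultivation, include 50 mg/L kanamycin and 150 mg/L timentin, transferring fortnightly.

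Rank media by independent red shoots per inoculated piece. Confirm rooted plants by transgene PCR, a negative vir PCR and Southern blotting.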